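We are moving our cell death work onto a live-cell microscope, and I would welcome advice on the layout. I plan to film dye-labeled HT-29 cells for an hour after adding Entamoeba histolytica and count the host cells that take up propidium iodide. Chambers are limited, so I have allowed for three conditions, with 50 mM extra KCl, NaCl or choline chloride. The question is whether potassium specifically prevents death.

Make room for a no-addition chamber and a 12.5 mM dose of every salt, even if that takes several sessions. Sodium and choline chloride themselves protect HT-29 cells from these amoebae, for reasons still unknown. At 50 mM, NaCl can look almost as good as KCl despite lower potency. Your three movies could look alike, with nothing to show that all three salts were protecting.

Add salts immediately before the amoebae. At 60 minutes, calculate the fraction of host cells stained, subtract the salt-matched amoeba-free fraction, and scale to that session's no-addition killing. Use salt-matched detergent chambers to check that staining is unaffected.

If either control reduces death, titrate all three salts from about 3 to 50 mM. Add a potassium sulfate series at half the KCl molarities, plotted by potassium concentration. Estimate each half-inhibitory concentration with its confidence interval, and make sure the curves track the counts.

Call the protection potassium-selective only if the two potassium curves lie close together and the controls require clearly higher doses.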